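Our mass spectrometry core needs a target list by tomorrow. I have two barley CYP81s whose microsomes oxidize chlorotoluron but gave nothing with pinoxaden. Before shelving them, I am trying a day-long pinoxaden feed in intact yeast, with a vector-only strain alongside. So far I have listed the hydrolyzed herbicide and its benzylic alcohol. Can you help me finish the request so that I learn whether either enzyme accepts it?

Put the carboxylic acid, [M+H]+ 347.160, at the top. Follow it with the alcohol at 333.181, the aldehyde at 331.165 and the hydrolyzed parent at 317.186.

Your present list could miss a successful reaction. Alcohol and aldehyde exchange in living yeast, but conversion to acid is essentially one way, so a day can leave the alcohol undetectable despite the cells' reductases. Ask the core to analyze the medium, examine faint peaks and fragment the candidate acid. Count it only if it exceeds the vector control.

The feed is worth doing, because enzymes that are silent in microsomes can turn over pinoxaden in cells. The reverse failure occurs with some herbicides, even when an easier substrate works, so keep using both assays. Should yours disagree, align the doses and measure uptake.

Support for the acid prediction is still limited. Save aliquots at 1, 3 and 6 hours, and dose control yeast with the alcohol to test host oxidation. Confirmed acid would support initial hydroxylation by your enzyme, whatever catalyzes the later steps.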